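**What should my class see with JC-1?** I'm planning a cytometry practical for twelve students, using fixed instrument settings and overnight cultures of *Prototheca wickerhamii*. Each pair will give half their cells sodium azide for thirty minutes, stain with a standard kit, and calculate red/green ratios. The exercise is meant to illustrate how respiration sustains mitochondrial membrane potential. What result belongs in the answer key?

**Best answer:** Your key would join two predictions: what the treatment does to the cell, and how the indicator reports it. The second is easy to take for granted. But a reporter that behaves well in familiar material can respond differently elsewhere, and repeating the measurement won't expose this, because every repeat inherits the same assumption.

The textbook chain is that azide inhibits respiration, the potential drops, and the ratio falls. In your organism the last link is doubtful. All six pairs could agree on a rise and go home believing that blocking respiration strengthens the potential.

Specifically, CCCP, an uncoupler that should collapse the potential, can markedly raise the JC-1 ratio in *P. wickerhamii*. This rests on limited evidence and has no established explanation, so I can't predict what azide will do. Don't just reverse the key, since the dye may not be following potential at all.

Rehearse with vehicle, azide and several CCCP concentrations, stained identically, plus dye-free tubes for background. Express each corrected ratio relative to vehicle. A CCCP value clearly below 1 provisionally supports the textbook reading, which you should confirm with a second probe that passes its own uncoupler test. Otherwise, the key should say: "A shift may reflect mitochondrial perturbation, but does not show whether or which way the potential changed."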